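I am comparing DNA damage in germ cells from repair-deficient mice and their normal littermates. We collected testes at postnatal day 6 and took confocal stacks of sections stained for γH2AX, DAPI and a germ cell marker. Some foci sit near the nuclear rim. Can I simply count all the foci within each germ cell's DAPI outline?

Yes. Rim signal raises a concern in spermatids, where anti-γH2AX may cross-react with the acrosome. That possibility is unconfirmed, labs' findings differ, and no-primary or sex-body controls cannot expose it. With older testes, you would check using an acrosome marker and mask only where signals overlap, since elongating spermatids also contain real γH2AX.

Day 6 testes have no spermatids and therefore no acrosomes. Count foci throughout each DAPI outline, including the rim, using individual planes and one calibrated threshold. Compare genotypes per animal, and confirm differences with another antibody and a break assay.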